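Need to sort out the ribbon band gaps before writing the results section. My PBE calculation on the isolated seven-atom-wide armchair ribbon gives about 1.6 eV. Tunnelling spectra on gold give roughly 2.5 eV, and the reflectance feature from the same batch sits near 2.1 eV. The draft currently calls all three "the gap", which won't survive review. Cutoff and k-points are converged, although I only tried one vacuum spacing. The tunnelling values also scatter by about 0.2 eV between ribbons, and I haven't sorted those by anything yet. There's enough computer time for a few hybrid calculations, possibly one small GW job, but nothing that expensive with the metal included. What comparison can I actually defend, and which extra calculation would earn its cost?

I can defend presenting these as three different quantities that needn't agree:

1. My 1.6 eV is the Kohn-Sham gap of the isolated ribbon, which underestimates its quasiparticle gap.
2. The 2.5 eV is the quasiparticle gap on gold, reduced by screening from the published isolated GW value of about 3.7 eV.
3. The 2.1 eV is an optical transition, lowered by exciton binding.

If the reflectance was also measured on gold and represents the lowest transition, the 0.4 eV difference estimates the exciton binding there, uncertain by at least the 0.2 eV scatter.

The calculation worth adding is a nearly free image-charge correction to the published GW gap. It should subtract roughly 1 to 1.4 eV, allowing direct comparison with tunnelling, and I'll vary the ribbon's height above the image plane for an error bar. Hybrids would capture neither metal screening nor excitons. My own GW job only earns its cost if my ribbons differ from the published structure, and it would need Coulomb truncation and vacuum convergence. For PBE, one rerun with larger vacuum will do.

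First, though, I'll sort the tunnelling spectra by ribbon length, since short ribbons have larger gaps. After setting aside defective ribbons and end-state peaks, I'll quote the long-ribbon value and update the binding estimate.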